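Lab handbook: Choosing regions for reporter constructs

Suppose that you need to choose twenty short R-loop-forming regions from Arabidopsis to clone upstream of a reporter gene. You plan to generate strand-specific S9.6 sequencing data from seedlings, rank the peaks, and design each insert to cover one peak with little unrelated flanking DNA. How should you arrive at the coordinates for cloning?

The usual route is to map restriction-digested DNA and copy the peak coordinates. Most of those edges are restriction sites, so the inserts would reflect the cocktail as well as the hybrids.

1. Digest purified DNA with mung bean nuclease (TaKaRa), 5 U per 100 µl, overnight at 37 °C. In Arabidopsis this recovers much the same map, with strong strand specificity.
2. Do not use that dose of S1 instead. It agrees far less well with restriction-based maps and enriches known peaks less, making it a poor basis for ranking candidates.
3. Extract with phenol-chloroform and sonicate to about 250 bp. The combined treatment tightens most peaks and greatly reduces restriction-site bias.
4. Capture with S9.6 and sequence a single-stranded DNA library, because strand determines insert orientation.
5. Reject candidates that persist in an RNase H-pretreated control, since hybrid signal should vanish.
6. Allow a margin at each end, because peak edges are not proven to be exact junctions. Design primers around the twenty strongest remaining regions.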